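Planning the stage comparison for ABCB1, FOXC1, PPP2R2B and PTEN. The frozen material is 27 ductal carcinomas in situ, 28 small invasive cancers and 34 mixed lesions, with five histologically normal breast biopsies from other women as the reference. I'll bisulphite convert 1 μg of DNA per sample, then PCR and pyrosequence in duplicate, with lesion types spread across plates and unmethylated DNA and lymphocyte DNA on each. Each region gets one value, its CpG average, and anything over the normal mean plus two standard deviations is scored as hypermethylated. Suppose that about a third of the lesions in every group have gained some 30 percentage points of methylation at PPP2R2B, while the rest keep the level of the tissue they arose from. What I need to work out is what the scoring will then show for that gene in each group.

Your scoring depends on how the 30-point gain compares with the spread among the normals. A promoter island like this one is usually only lightly methylated in normal breast. As a rough illustration, a mean of 5% and a standard deviation of 2 to 3 points, including pyrosequencing noise, would put the cutoff near 10%. Affected lesions would read about 35%, well above the cutoff and far from saturation. The normal standard deviation would have to approach 15 points before you missed half of them.

The main concern is that five women may underrepresent ordinary variation, so that unchanged lesions cross the line. With roughly normal scatter and comparable tissue, a cutoff estimated from five samples is exceeded by about 7% of unchanged samples on average, compared with 2% if the distribution were known exactly. That adds only one or two calls among the 18 to 23 unchanged lesions per group. If you were unlucky and underestimated the spread by half, about 16% would cross, taking the total to roughly 44%. Even then, the same cutoff applies to every group, and the extra calls would sit just above it, some 20 points below the real gains.

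Loss of template during conversion could also make readings erratic, but 1 μg contains roughly 300,000 copies of the locus. Even 90% loss leaves thousands per PCR across four genes in duplicate, so sampling noise should be around a point or less.

You should therefore see PPP2R2B scored as hypermethylated in a third or slightly more of each group, roughly 35 to 40%. That means about 9 to 11 of the 27 in situ carcinomas, 9 to 11 of the 28 invasive cancers and 11 to 13 of the 34 mixed lesions. The scoring will correctly show a change already present in situ, with no real increase across stages.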